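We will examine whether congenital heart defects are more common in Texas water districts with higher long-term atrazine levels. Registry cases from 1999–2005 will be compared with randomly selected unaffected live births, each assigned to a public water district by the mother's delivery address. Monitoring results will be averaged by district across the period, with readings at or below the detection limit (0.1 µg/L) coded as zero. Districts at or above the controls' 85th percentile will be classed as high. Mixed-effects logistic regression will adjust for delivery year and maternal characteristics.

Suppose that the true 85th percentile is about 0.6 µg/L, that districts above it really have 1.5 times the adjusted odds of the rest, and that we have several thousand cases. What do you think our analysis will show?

Coding non-detects as zero lowers district averages, so the first question is whether it moves districts across the high-exposure boundary. Each affected reading loses at most 0.1 µg/L, and a district's mean falls by at most that amount multiplied by its proportion of non-detects. With half its readings undetected, the loss is no more than 0.05 µg/L, against a boundary near 0.6. The percentile cutoff also shifts down with the data. Only districts very close to the boundary could swap categories, so the dilution should be slight. The coding would matter much more if the cutoff lay near the detection limit.

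Delivery address is another possible source of error, because some mothers move after the heart forms in early pregnancy. Many moves are local, however, and most others will stay within the large lower-exposure category. This could weaken an estimate of individual exposure effects, but the supposed 1.5-fold difference already describes the districts being compared.

Precision depends partly on how many districts are classed as high. With roughly 4,000 cases and a similar number of controls, 15% exposure among controls implies about 21% among cases. Ignoring clustering, that gives a 95% interval of roughly 1.3 to 1.7. The district random effect will widen it, but the standard error would need to more than triple for the interval to reach 1. That is unlikely unless exposure is concentrated in a handful of districts with very different baseline rates.

The analysis should therefore show an adjusted odds ratio close to 1.5, perhaps marginally lower, with a confidence interval that excludes 1. The calculated cutoff will be slightly below 0.6 µg/L. The result would correctly identify higher odds of heart defects in high-atrazine districts, although it would not alone establish atrazine as the cause.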